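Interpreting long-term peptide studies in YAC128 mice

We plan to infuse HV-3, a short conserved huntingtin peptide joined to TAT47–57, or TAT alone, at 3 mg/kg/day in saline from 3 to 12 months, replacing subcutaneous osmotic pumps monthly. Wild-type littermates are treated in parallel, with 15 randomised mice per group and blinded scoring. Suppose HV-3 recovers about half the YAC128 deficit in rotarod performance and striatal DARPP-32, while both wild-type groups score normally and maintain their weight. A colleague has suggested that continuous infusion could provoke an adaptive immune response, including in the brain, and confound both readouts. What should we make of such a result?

The peptide first spends up to a month in a pump at body temperature, where some may oxidise, aggregate or stick to surfaces. After release, some stays in subcutaneous tissue, much is cleaved or cleared by the kidneys, and a fraction reaches the brain. These losses reduce exposure. They could limit the benefit, but cannot create one relative to TAT alone.

Some peptide will also reach antigen-presenting cells, which is where the colleague's concern arises. TAT and the fusion junction are foreign, and nine months allows ample time for a response. However, the conjugate is small, its cargo is a conserved self-like sequence, and there is no adjuvant beyond local irritation from the pump. If antibodies did form, they would most likely neutralise or clear the peptide, again shrinking the effect.

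To explain the final numbers, immunity would have to do much more. It would need to be specific to the HV-3 conjugate, act on the striatum, and improve both motor performance and DARPP-32 enough to erase half the deficit. Brain inflammation would ordinarily worsen both. Sickness could flatter rotarod scores by making the typically heavy YAC128 mice lighter, which their recorded weights can check, but that would not readily restore DARPP-32. Normal scores and weights in treated wild-type mice also argue against substantial immune illness, although they cannot exclude a silent response or one peculiar to the mutant.

The result should therefore be read as real, partial protection by HV-3 in YAC128 mice, supported by agreement between a behavioural and a striatal measure. An adaptive response is an unlikely explanation. Terminal anti-peptide titres and brain CD3 and Iba1 staining would be inexpensive additions, but the conclusion need not wait for them. The experiment establishes benefit under this regimen, without by itself identifying the molecular mechanism.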